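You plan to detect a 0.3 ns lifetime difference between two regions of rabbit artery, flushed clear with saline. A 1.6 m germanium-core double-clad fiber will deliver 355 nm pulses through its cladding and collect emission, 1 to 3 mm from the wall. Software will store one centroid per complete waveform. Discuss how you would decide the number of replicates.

**Model answer.** Absorption by blood is the obvious concern, but flushing deals with it. More important is that one number summarizes everything detected, including light from the apparatus. Background swept into a total biases weak signals most, and repetition cannot average it away. Likewise, integrating an NMR peak on a broad hump overstates a scarce metabolite.

Here fiber fluorescence pulls the centroid earlier, by about 1.6 ns for a 10% share. A more distant, dimmer region would reproducibly seem shorter-lived.

The analysis must therefore be fixed before replicates are counted. The fiber's emission is mainly an early burst from its launch end, and tissue light arrives a round trip later, about 16 ns. Store waveforms, gate from the intervening valley, and keep five to seven lifetimes. Verify that saline is flat in the gate and that distance no longer matters. Then set the replicate number from between-animal variation in gated pilot measurements.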